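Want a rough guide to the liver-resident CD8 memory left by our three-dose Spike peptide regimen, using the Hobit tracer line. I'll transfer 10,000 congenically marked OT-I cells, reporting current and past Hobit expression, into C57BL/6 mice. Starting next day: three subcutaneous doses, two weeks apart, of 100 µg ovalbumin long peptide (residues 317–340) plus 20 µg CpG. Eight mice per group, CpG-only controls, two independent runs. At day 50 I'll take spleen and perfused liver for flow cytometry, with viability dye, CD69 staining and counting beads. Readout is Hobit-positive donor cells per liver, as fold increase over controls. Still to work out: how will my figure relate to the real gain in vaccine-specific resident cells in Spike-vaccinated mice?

Follow one OT-I cell after transfer. It enters lymph nodes and scans for SIINFEKL, ovalbumin residues 257–264, on H-2Kb. Next day, CpG activates the dendritic cells around it, but your peptide spans 317–340. That contains the class II epitope recognised by OT-II cells, 323–339, and lacks SIINFEKL. Host CD4 cells may respond, but our cell sees no cognate antigen at any dose. Inflammation alone will not drive its expansion or residency, so at day 50 it is still essentially naive and Hobit-negative.

With the right peptide, it would divide and could seed the liver. However, it would be one of roughly a thousand engrafted high-affinity cells responding to a different epitope from Spike's. Its control counterparts would scarcely populate the liver, so the fold increase would depend heavily on a near-zero denominator.

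As planned, expect background counts in both groups and a ratio near one or undefined, telling you nothing about the Spike gain. Use a long peptide spanning SIINFEKL and report absolute counts as a qualitative guide to the regimen. For the real gain, vaccinate with Spike peptide and count Spike-tetramer-positive, CD69-positive, CD62L-negative CD8 cells per liver, ideally in the tracer line without the OT-I transgene.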